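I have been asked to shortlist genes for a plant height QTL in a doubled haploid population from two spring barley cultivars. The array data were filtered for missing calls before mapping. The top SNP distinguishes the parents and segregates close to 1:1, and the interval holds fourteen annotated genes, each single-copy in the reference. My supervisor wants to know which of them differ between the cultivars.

Can I take that SNP at face value? A clean marker can hide a missing segment in an allopolyploid, apparently because the probe picks up the corresponding sequence in another subgenome. Barley is diploid, though, so it has no homoeologue to supply that signal. The contrasting calls are reasonably read as two alleles, and there is no subgenome test to run. I will design ordinary gene-specific primers, sequence the fourteen genes from both cultivars, and rank the differences by their predicted effects and each gene's relevance to stem growth.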